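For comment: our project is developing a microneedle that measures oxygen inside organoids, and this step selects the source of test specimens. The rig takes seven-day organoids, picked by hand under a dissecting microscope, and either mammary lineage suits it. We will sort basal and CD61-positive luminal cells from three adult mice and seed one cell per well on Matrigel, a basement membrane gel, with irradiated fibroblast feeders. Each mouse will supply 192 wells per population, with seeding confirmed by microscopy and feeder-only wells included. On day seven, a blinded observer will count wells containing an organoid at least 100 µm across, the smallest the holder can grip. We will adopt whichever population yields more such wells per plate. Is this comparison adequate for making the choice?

Suppose one population wins. What could produce that lead other than its being the better source of specimens?

Clumps of feeders could pass for organoids, but the fibroblasts are irradiated and the feeder-only wells would reveal aggregates of that size. Doublets could inflate one count, and basal cells might be the stickier population, but seeding is confirmed by microscopy. An observer could favour one side in borderline calls, but the count is blind and uses a fixed threshold.

The more interesting possibility is that size misrepresents growth. From what I know of mammary cultures, luminal progenitors tend to form hollow cysts and basal cells tend to form denser structures. A cyst could reach 100 µm by filling with fluid, so a luminal win could arise without any greater proliferation. Nothing in this count separates those explanations. Does it need to? The holder grips by size, and either lineage is stated to suit the rig. Hollowness could affect the oxygen readings later, but rejecting cysts here would mean inventing a requirement the project has not set.

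Likewise, one population might survive sorting better, prefer these feeders or simply start dividing sooner. Any of these would undermine a claim about intrinsic stem cell potential. Here, though, the specimens will come from this procedure and be used on day seven, so those advantages would carry over into actual supply. Unequal abundance in the gland could matter if cells were limiting, but adult mice ordinarily provide far more of both than a few hundred wells need.

That leaves chance. With 576 wells per population and yields around ten to twenty percent, the sampling error on the difference is about two percentage points. Three mice is modest, but each supplies both populations, so a useful lead should show across animals. If the result is nearly tied, choosing the wrong one costs little.

I am confident that the comparison is adequate, because it counts the very thing the rig consumes. I would run it as written and adopt the population with the higher yield.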